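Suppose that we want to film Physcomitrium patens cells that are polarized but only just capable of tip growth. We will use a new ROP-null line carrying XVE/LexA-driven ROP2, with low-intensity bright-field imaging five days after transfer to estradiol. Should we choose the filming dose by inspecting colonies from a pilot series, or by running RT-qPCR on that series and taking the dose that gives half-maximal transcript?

Photodamage, the standard worry in filming, is of little concern under such gentle illumination. The real difficulty is that we are seeking a borderline state and might use a proxy to find it. If cells respond to amounts that an assay can barely detect, distinct states will give indistinguishable readings, and the assay's midpoint may lie well past the border.

Transcript abundance is such a proxy. With ROP2, occasional tip growth can appear at 0.2 nM and caulonemata at 0.4 nM, while transcripts remain near the detection limit and do not follow dose linearly. Why the window is so low and narrow is unknown. Choosing half-maximal transcript risks filming cells that have already made the transition.

We therefore choose by inspection, from a pilot fine enough to contain the state: 0, 0.02, 0.07, 0.2, 0.4, 0.6 and 0.9 nM. Because a new line may need much more, we add 5 nM and 1 µM, and explore the interval from 1 nM to 1 µM if the top plate improves expression or rescue. We film at the lowest dose that yields occasional growing tips.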